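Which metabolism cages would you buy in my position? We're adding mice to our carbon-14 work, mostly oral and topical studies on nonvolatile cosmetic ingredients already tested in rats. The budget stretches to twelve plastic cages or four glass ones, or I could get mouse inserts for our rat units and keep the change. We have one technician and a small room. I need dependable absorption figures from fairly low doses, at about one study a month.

I would buy the four glass cages, in a sealed, flow-through design made for mice, so that you can trap expired air. Mice can exhale label as carbon dioxide when rats barely do, even from a nonvolatile, ring-labelled compound. That label was absorbed, so missing it makes your figure too low. It won't matter for every ingredient, but you need to measure it to know which.

House mice singly and draw the exhaust through two isopropanol traps, then two 1 N sodium hydroxide traps, all on ice. Change them at 4, 8, 12 and 24 hours, then daily. Drop the traps only after a full-length pilot shows negligible exhalation for that ingredient and route, including the lowest dose. Oral results can understate the topical loss.

Four cages will mean several staggered runs per study. Twelve plastic ones would let you run three groups of four together, and are lighter, harder to break and fit a single rack, so add them later for work that proves not to need traps. I would buy them first only if you can borrow sealed units whenever needed. I would skip the inserts, because a mouse passes only about 1 to 2 mL of urine a day, and much of that would dry on a rat-sized funnel.

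Label sticking to the cage also matters at low doses, especially with plastic. Borrow or buy one cage, spike mouse urine with your most lipophilic ingredient at the lowest expected level, and let small drops dry on the floor and funnel overnight. Try a little topical formulation too. Look for at least 95% recovery with your intended wash, followed by a clean blank. Glass tolerates strong solvents, but polycarbonate is damaged by acetone and strong alkali.

Your collection routine will matter as much as the cage. Rinse the funnel with a few milliliters of water at each collection, then dismantle and wash everything at the end with detergent or compatible aqueous ethanol. Count the washes separately and keep volumes small so that low activities remain measurable. For topical work, cover the site securely, because flaked or groomed dose can appear as absorption even when the balance closes.

Ask for the pump, flowmeters, traps, spare funnels and collection tubes in the quote, along with feeders that keep crumbs out of the urine. Acclimatize the mice beforehand and keep the room around 24 to 26°C, since they chill easily alone on grids.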